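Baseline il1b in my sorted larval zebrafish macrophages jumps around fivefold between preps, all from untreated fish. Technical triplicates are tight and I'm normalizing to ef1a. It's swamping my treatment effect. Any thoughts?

The likeliest cause is the prep itself. Macrophages switch on il1b within tens of minutes in a warm digest full of damaged tissue, so small differences in timing or trituration can easily give fivefold. Tight technical triplicates only tell you that the qPCR is consistent.

In order, I'd address these:

- Limit induction during handling. Fix the digest time, temperature and number of strokes, keep everything cold afterwards, and sort directly into lysis buffer. Add actinomycin D at about 5 µg/mL from the start of the digest to block new transcription. Alternatively, try Bacillus licheniformis protease at about 10 mg/mL and 6 °C, checking that yield holds up.
- Reduce real differences between clutches. Microbial load, crowding and minor injuries all affect il1b. Keep about 50 larvae per dish, change the medium daily, and harvest at the same age and time of day.
- Check what you're sorting. Neutrophils also express il1b, so variable contamination matters. Use fixed gates with a viability dye, and measure mpx in each prep. If you sort on mpeg1, you also collect metaphocytes (cldnh), dendritic-like cells (flt3), NK-like cells (eomesa) and some neutrophils. These express mpeg1.1 themselves, so neither fluorescence nor that transcript proves purity. If their markers vary with il1b, try adding a second macrophage reporter such as mfap4, and check that they fall in double-positive cells.
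- Check the normalization. Collect equal cell numbers, include a no-RT control and add a second reference such as rpl13a, although ef1a alone is unlikely to explain fivefold.

The quickest test is to run fosab and egr1 on the cDNA you already have. If they rise and fall with il1b, handling is strongly implicated. To confirm it, split one pool of larvae three ways: your usual digest, one 20 minutes longer, and the longer digest with actinomycin D. Snap-freeze some intact siblings with every prep too, since variation in those points to the fish.

For the treatment experiment, split each clutch between control and treated groups, process them together, alternate the sort order, and analyze paired ΔCt values across four to six clutches. If the prep still masks the effect, use HCR for il1b with a macrophage marker in fixed larvae, which avoids dissociation altogether.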